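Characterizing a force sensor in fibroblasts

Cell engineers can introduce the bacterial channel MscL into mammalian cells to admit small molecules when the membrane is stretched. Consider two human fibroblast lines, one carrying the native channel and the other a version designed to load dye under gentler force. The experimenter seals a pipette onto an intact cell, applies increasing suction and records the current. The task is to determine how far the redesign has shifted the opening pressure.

Such currents arise when suction puts enough tension on the bilayer to open the channel. In a fresh patch, the cytoskeleton probably resists that stretch, and the result is often a burst of small events called a partial response. With repeated suction, this often gives way to a full response, which is larger, less noisy and shuts sharply on release.

The distinction matters because variants can share a partial threshold while differing widely in full threshold. Reading only the first ramp may nearly double the value for a sensitive channel, and averaging both kinds blurs the comparison. Proceed as follows.

1. Use matched 6–10 MΩ pipettes. Settle the ramp speed, rest period and cycle limit in preliminary recordings.
2. Increase suction to about 150 mmHg without stopping at flickers. Release it and allow recovery.
3. Repeat until several full responses appear. Ten cycles is a sensible first guess.
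4. Sort sweeps by shape with the cell line and pressure concealed, discarding any that do not return to baseline.
5. Note the measured pressure where evoked current begins or the slope clearly changes.
6. Calculate separate partial and full means for each patch. Compare the lines on full means, counting each cell once.
7. Report the partial means, the cycles required to convert and the proportion of patches that never do. Those patches contribute no full threshold.

Confirm that identically treated reporter-only fibroblasts lack comparable currents, that full thresholds level off with cycle number and that excised patches give similar values.

These checks matter because the supporting evidence is sparse and comes from neurons. Partial thresholds may also be compressed by the pressure ceiling. Repetition may not suit channels that inactivate or gate through tethers, and early responses may better predict dye entry into previously undisturbed cells.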